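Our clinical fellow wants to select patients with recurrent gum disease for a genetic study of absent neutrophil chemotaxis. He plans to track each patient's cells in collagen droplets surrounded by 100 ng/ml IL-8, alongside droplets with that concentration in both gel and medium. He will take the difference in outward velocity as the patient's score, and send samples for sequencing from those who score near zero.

Add reversed droplets, with IL-8 in the gel only, before assigning anyone to the group without chemotaxis. Human neutrophils drift slightly outward with equal attractant on both sides, so a patient with weak but real steering could score near zero and be sequenced under the wrong label. Inward movement in reversed droplets reveals that steering, because an outward bias cannot produce it.

The full procedure is as follows.

1. Divide each patient's cells among gradient, uniform, reversed and IL-8-free droplets. Use 100 ng/ml wherever IL-8 is added, and gel 10 µl droplets of 1.5 mg/ml bovine collagen I for 25 minutes.

2. Track for 20 minutes immediately after adding medium, with one frame interval and analysis window throughout. Calculate speed and the mean change in distance from the center per minute.

3. Test for a rise in speed by comparing uniform with IL-8-free droplets.

4. Judge direction against the IL-8-free and reversed droplets, and list the uniform drift separately.

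5. Compare that drift with the gradient response within each patient. If it is consistently negligible, his score is fine. Otherwise, give both gradient minus IL-8-free, which may run high, and gradient minus uniform, which may run low.

Is this sure to classify patients correctly? No. The design is usable, but it has not been shown to beat subtraction for accuracy. The drift might be true chemotaxis toward a gradient left by adsorption to collagen, or a bias from geometry or fiber alignment that ought to be subtracted. Step 5 measures its size without identifying its cause.

He should count patients as having chemotaxis when the gradient response clearly exceeds the drift at similar speeds. Where the verdict depends on the control, he should count it as present only with consistent inward movement, mark the remainder unresolved, and keep both sets out of the group labeled as lacking chemotaxis.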